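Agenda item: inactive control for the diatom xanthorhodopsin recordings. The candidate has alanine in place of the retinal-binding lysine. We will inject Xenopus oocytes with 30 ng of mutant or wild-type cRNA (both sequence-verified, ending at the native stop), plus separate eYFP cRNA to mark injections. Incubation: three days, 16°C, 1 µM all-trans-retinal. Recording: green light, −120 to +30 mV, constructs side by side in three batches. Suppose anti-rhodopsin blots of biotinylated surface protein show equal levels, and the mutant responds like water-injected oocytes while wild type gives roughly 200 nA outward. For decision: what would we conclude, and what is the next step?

Replacing the retinal-binding lysine with alanine removes the Schiff base on which the normal photocycle depends. A silent mutant is therefore the expected outcome, and its value depends on whether the two observations could have arisen some other way.

What else could give 200 nA outward under green light? Heating, a photoelectric effect at the electrodes or an endogenous response to retinal should also appear in mutant and water-injected oocytes under the same conditions. The eYFP absorbs some green light, but it is present with both constructs. A nonspecific effect of loading the membrane with foreign protein is unlikely when the mutant reaches the surface in equal amounts. Side-by-side recording across three batches makes oocyte variation a poor explanation too.

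And what else could make the mutant look like water? Failed injection is addressed by the marker, and an unintended mutation by sequencing. Separate eYFP says nothing about rhodopsin expression, but the surface blot supplies that evidence, arguing against degradation or retention inside the cell. Both proteins end at the native stop, so there is no fusion partner to alter trafficking or function. Retinal supply is evidently adequate, since wild type responds in the same medium.

Could the mutant reach the surface yet be subtly misfolded? It could, and that would limit claims that its structure is otherwise unchanged. It would still serve as a surface-expressed protein with no detectable photocurrent, which is what this control needs to be. Any residual activity is below what these recordings resolve over the tested voltages.

How far does the result reach? Outward current fits proton export, but export of another cation or import of an anion has the same sign. The comparison does not identify the ion or establish the protein's role in the diatom.

We would conclude that the photocurrent depends on the expressed xanthorhodopsin and requires its retinal-binding lysine. Adopt the alanine mutant as the inactive control without further validation, and move on to characterising the wild-type current, starting with its dependence on external pH and ion composition.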